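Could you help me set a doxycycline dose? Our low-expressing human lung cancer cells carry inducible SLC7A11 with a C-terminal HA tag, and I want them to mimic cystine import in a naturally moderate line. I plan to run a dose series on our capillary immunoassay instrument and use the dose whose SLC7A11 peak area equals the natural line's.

Let cystine uptake set the dose. Peak area measures abundance, and low-expressing human cancer cells given C-terminally tagged SLC7A11 can need more of it than a naturally moderate line to transport as much. Equal peaks could leave you underinduced, although abundance roughly predicts uptake among unmodified lines.

Extend your series to doses giving peaks above the reference. Measure [14C]cystine uptake per microgram of protein at each dose, alongside parental and reference cells, all unstressed, and confirm specificity with erastin. Use the dose that reproduces the reference's uptake, even if its peak is larger.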